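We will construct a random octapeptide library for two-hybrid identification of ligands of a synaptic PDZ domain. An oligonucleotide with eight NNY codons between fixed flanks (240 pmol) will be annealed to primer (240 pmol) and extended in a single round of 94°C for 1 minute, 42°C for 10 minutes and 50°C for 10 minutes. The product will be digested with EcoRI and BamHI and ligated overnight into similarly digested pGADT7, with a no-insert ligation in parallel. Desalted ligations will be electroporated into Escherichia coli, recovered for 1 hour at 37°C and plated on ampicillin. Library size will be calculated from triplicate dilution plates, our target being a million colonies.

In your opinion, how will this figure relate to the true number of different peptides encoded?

If the plates looked fine but the diversity proved wrong, I would look for a step that breaks the correspondence between one colony and one new sequence, since neither dilution plates nor the no-insert ligation can see that.

One candidate is the fill-in. Repeated melting and reannealing can pair unrelated random regions through their shared flanks, giving heteroduplexes that segregate into two sequences within a colony. Here, however, you melt only once, before extension, with equimolar primer. Each new strand stays with its own template, so heteroduplexes should be rare.

Another is division during recovery, which produces siblings that are counted separately. A tenfold overestimate would need more than three doublings. Electroporated cells spend much of that hour recovering, so roughly zero to one doubling is more plausible.

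The last is independent clones encoding the same peptide. NNY encodes 15 amino acids without stops, with only serine doubly represented, giving about 2.6 billion octapeptides. Your 240 pmol supplies about 1.4 × 10^14 molecules, and a million draws from that pool should include only roughly 300 repeats. Ordinary synthesis bias would leave that fraction negligible.

I would therefore expect the colony count, after subtracting the no-insert background, to be a good estimate of the number of different peptides. A million colonies should represent on the order of a million peptides, somewhat fewer if cells begin dividing during recovery. That samples about 0.04% of the possible NNY octapeptides.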